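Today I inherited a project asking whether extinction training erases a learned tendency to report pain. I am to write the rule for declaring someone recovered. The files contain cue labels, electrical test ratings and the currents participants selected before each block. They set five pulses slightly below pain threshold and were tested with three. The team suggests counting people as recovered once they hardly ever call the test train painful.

That rule assumes the train is ordinarily painless. Yet a self-selected current can hurt on most imposed trials, despite the subthreshold setting and two fewer pulses. I could mistake overshoot for lasting learning.

I will instead subtract each person's safe-cue proportion painful from their pain-cue proportion and see whether extinction shrinks it. I will also chart ratings against current by block, because resetting preserves the bias and both can increase together. If both cues approach ceiling, recovery is unclear, and I must pilot a weaker train, seeking about half painful. The required reduction is uncertain.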